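This entry is for distinguishing intact tRNA from tRNA lacking its 3′ CCA tail on northern blots. Assuming that shorter RNA runs faster can reverse the assignments. In starved, insect-stage Trypanosoma brucei, tailless tRNA-Thr runs as a separate band above the intact form on 8% polyacrylamide with 7 M urea in 1x TBE, despite being three nucleotides shorter. Judged by position, it could be mistaken for a precursor or charged tRNA.

The slowing probably comes from tail loss itself, as nucleoside modifications are similar in fed and starved cells. One possibility is that the two forms retain different folds in urea. Alternatively, the tailless molecules might carry another change, such as altered end chemistry or an adduct.

To check your own bands, deacylate RNA from fed and starved cells with mild alkali, then run it with and without ligation to an adapter, using a splint that requires the complete CCA end. Probe the tRNA body and see which band shifts on ligation, since that band carries the tail. If the result is ambiguous, check ligation efficiency and sequence the excised bands.

The first thing to try is then to label the bands by their ends, even if this puts the shorter form on top. Exclude charged tRNA by confirming that the extra band survives deacylation, and exclude precursors with leader and trailer probes. Once the bands are assigned, calculate the trimmed fraction as trimmed/(trimmed + intact), leaving out tRNA halves.

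One way to follow the change is to blot fed, starved and refed samples side by side, loading 3–40 µg of total RNA per lane. In insect-stage T. brucei, the upper band is present after 2 hours in 1x PBS at 27 °C and disappears rapidly on refeeding. Counting sequencing reads with and without CCA can support an assignment, but neither bulk reads nor timing can identify a particular band.

The reversed order holds for tRNA-Thr (AGU) under these conditions. Almost all tRNAs are trimmed in starved T. brucei, but for other tRNAs, life stages, organisms or gel conditions, run the end check before assuming either order. Position remains a sound guide to large length differences, such as that between full-length tRNA-Thr and its 37-nucleotide 3′ half.

By default, read the starvation-induced upper tRNA-Thr band as tailless in this system, and elsewhere test the 3′ ends before naming or quantifying closely spaced bands.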